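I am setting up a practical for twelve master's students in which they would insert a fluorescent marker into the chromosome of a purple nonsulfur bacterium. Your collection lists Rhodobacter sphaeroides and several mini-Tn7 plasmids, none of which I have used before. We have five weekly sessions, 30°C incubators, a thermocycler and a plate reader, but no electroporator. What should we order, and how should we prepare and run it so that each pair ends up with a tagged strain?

I would use conjugation, which needs no electroporator. Include the conjugal helper pEVS104, since the usual two donors can give no colonies in this species despite carrying their own transfer genes. Also order wild-type R. sphaeroides 2.4.1, a mobilisable kanamycin-resistant mini-Tn7 expressing GFP from a promoter active in Rhodobacter, and the transposase plasmid pTNS3. Get each of the three plasmids in a DAP-dependent pir donor such as WM3064, plus DAP and junction primers for this species.

Rehearse everything two months ahead, keeping a tagged strain as a control. If colonies are scarce, give the class a recipient already expressing tnsABCD from a replicating plasmid such as pTNS++, which improves recovery. Grow it with 25 µg/ml spectinomycin until mating, then cure integrants by unselected growth and patch to confirm loss.

Start Rhodobacter three days before class and donors the night before, the donors with antibiotics and 0.3 mM DAP. The five sessions then run as follows.

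1. Wash the cultures, mix 1 ml recipient with 0.25 ml of each of the three donors at similar densities, pellet, and spot on LB with DAP at 30°C. Next day, you or a technician wash the cells and plate a tenth and the remainder on LB with 25 µg/ml kanamycin, without DAP.
2. Restreak four red colonies per pair.
3. Run colony PCR across the glmS junction, including the parent.
4. Run the gel and restreak positives.
5. Measure fluorescence per OD against the parent, using cultures started two days earlier.

Colonies take three to four days, so refrigerate plates once grown. Have each pair do two matings, and keep spare selection plates for anyone who gets nothing. Shake the final cultures well, because GFP needs oxygen and aeration reduces interfering pigments.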